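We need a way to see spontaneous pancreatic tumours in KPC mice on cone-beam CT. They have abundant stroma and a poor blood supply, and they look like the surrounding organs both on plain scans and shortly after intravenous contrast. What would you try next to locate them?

Give Fenestra LC intravenously at the supplier's dose and wait about 24 hours before scanning. Although it targets liver, it also collects slowly in these tumours, so neither their stroma nor your negative early images rule it out. Look for a patchy mass that rivals liver in places, distinguish it from liver and spleen anatomically, and include its darker parts. The signal can still be present six days after injection. Because the evidence is limited and qualitative, verify your first few cases by ultrasound or dissection.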